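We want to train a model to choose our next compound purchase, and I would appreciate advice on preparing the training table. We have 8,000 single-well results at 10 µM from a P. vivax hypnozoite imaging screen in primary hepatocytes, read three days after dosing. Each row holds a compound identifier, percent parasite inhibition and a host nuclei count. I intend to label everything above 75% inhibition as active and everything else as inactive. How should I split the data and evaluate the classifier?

Each inhibition value arises when parasites are cleared from the culture before imaging. That removal appears to rely on healthy hepatocytes, so an active compound dosed into its toxic range can leave a nearly normal count. Your proposed labels could teach the model to avoid useful chemistry, and a test set labelled identically would conceal the error.

Repair the labels before splitting. Express nuclei relative to each plate's vehicle wells, and mark all rows with around 20% loss or more as unknown, regardless of inhibition. Withhold them from training and evaluation. This also removes many apparent hits caused by nonspecific damage.

Next, have those compounds assayed at one tenth and one hundredth of the screening dose, including those whose parasites never fell. Relabel one as active only after a duplicate dilution series shows inhibition with nuclei preserved. Expect a minority to qualify, though the fraction is not established.

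Define nontoxic negatives as inactive within this assay window, because slow-clearing drugs can be missed. Then split by scaffold and measure precision among your top-ranked, held-out predictions.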